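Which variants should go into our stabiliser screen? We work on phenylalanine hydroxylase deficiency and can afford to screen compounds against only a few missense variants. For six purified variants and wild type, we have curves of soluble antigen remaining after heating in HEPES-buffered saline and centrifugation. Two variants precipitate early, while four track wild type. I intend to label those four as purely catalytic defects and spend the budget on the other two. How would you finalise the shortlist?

All your curves come from dilute saline, whereas this enzyme works in crowded liver cytosol. Crowding promotes self-association and can expose instability that buffer conceals, so you could be discarding suitable targets among those four.

Before choosing, retest all six alongside wild type at 250 μg/ml, both with and without 30% (w/v) Ficoll 70. Heat triplicates for two hours across the transition and hold matching samples at 4°C. After chilling, bring everything to one low Ficoll concentration, centrifuge for 20 minutes at 10,000 × g, and measure antigen against matched standards. Fit T50, the temperature leaving half of the corresponding cold-control signal.

For every variant, subtract the wild-type T50 obtained in the same medium. Then subtract the saline gap from the Ficoll gap, with confidence intervals. A variant that falls behind only in Ficoll remains a candidate, and should be screened in conditions that reveal its defect.

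Support for this effect is still sparse, so your shortlist may not change. Even then, "purely catalytic" requires more evidence, including activity at 37°C, because heating folded protein cannot exclude faulty folding in cells.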